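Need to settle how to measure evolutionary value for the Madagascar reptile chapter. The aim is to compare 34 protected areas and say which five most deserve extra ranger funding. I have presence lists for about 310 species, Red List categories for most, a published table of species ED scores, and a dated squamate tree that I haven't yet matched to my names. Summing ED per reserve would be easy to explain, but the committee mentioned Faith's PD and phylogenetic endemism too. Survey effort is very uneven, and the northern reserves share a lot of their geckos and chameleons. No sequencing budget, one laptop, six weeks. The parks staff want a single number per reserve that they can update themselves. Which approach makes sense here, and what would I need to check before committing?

I'd use summed ED weighted by range: divide each species' ED by the number of reserves holding it, then total by reserve. This approximates phylogenetic endemism, discounts the shared northern species and updates in a spreadsheet.

Plain summed ED and Faith's PD mostly track richness, and therefore survey effort. True phylogenetic endemism handles shared branches better, so run it once in phyloregion as a check, and prefer it if the rankings differ substantially.

Before committing, check these:

- Match names to both table and tree using the Reptile Database. The squamate tree excludes turtles and crocodiles, so compare methods without them.
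- Flag missing species and imputed ED scores. Genus averages tend to run high, and other methods can err either way. The bias isn't consistent, so see whether your top five change using median ED across published, taxonomically complete dated trees, calculated before filtering to Madagascar. Use those values to fill gaps too.
- Plot scores against survey effort. If they track closely, add expected species from range maps and see whether the leaders change.
- Verify single-reserve species, which carry the most weight but may just be under-recorded or common outside parks.
- Try weighting by Red List category, testing unassessed species at both low and high risk.

Choose the five sequentially, taking the top reserve, removing its species and rescoring, because even a weighted ranking can select overlapping northern sites. Staff can still maintain the single score. Allow two weeks for name matching, and have them confirm that the winners face threats rangers can reduce.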